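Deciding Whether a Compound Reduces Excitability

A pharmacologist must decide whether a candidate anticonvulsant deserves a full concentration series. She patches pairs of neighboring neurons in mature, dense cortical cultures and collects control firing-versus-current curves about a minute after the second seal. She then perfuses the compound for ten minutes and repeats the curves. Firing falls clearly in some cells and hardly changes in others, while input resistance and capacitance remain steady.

The usual approach expresses treated firing as a fraction of control, but this control was collected just after a stimulus. Bringing in and sealing the second pipette mechanically evokes a spreading calcium plateau, which can temporarily raise evoked firing by about a quarter in responding neighbors. Their recovery alone would resemble inhibition of about a fifth, confined to a seemingly drug-sensitive subset. Steady passive properties do not exclude this.

The decision therefore requires new recordings. After the final seal or failed approach, allow ten minutes, with five as the minimum, before collecting any control data, including cell-attached spikes. Record spontaneous activity, run the steps, apply the compound and measure again. Run vehicle pairs on an identical schedule. Calculate each cell's fractional change, and advance the compound only if firing falls further than it does with vehicle. No fixed correction can rescue the earlier curves, because only some cells respond to sealing.

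The recovery period is only coarsely established, in room-temperature cultures. To verify it, obtain a rested baseline in one cell, seal its neighbor, and retest without drug after 2, 5 and 10 minutes. Examine cells that depolarized during the approach separately.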